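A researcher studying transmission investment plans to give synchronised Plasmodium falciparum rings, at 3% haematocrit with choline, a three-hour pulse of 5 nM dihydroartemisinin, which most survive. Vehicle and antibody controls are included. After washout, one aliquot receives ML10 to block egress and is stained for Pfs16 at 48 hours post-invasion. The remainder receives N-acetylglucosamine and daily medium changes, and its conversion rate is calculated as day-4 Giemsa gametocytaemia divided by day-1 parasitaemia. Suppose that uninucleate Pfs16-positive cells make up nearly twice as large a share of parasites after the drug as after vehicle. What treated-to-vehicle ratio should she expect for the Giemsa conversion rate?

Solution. Start with what each measurement counts. The stain scores cells that have one nucleus and detectable Pfs16 at 48 hours. The Giemsa rate scores cells that become recognisable gametocytes, relative to parasites present on day 1. A doubling carries over only if the additional stained cells are viable sexual parasites.

Unequal multiplication is an unlikely explanation for the excess, since ML10 keeps schizonts from rupturing and the day-1 count precedes reinvasion. Selective killing is also insufficient alone. Doubling a small share that way would require losing about half the asexual parasites, whereas most survive. Antibody controls address nonspecific binding, although they cannot establish what a positive cell will become.

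Next consider real induction. Much of the commitment in these rings was settled in the preceding cycle, before the drug arrived. Conversion within the same cycle is possible, but it would have to be triggered in a narrow early window, and existing sexual rings are themselves vulnerable to dihydroartemisinin.

Developmental delay offers an easier route. Rings that survive this drug often stall, so at 48 hours treated cultures can contain many uninucleate cells while vehicle-treated asexual parasites have become schizonts. Having one nucleus then stops distinguishing sexual cells, and a positive-or-negative call gives weak Pfs16 expression in a stressed cell the same weight as a healthy gametocyte. Choline keeps baseline conversion low, which magnifies the problem. If the baseline were 3%, only another 3% of parasites would need to be stalled and positive to double it. Those cells could enter the day-1 denominator, then die or resume asexual development and be eliminated under N-acetylglucosamine, adding nothing on day 4.

She should therefore expect a treated-to-vehicle Giemsa ratio of about 1, possibly somewhat lower if the pulse damages or delays young gametocytes. This forecast carries moderate confidence, because same-cycle induction cannot be excluded, but a value near 1 is considerably more plausible than one near 2.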